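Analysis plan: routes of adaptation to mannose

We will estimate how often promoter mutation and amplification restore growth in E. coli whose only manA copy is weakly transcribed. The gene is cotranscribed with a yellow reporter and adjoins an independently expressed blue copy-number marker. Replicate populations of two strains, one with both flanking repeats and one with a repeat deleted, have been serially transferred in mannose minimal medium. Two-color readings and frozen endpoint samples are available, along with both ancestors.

Direct measurement of manA dosage will precede every assignment. Increased blue fluorescence supports amplification, but unchanged blue fluorescence will not count as evidence of one copy. Duplications that need no repeat can outcompete promoter substitutions and can end before the unselected marker. Scoring by color would thus inflate the promoter class, particularly in the deletion strain, and bias the comparison.

Each population with increased yellow signal will be streaked to obtain a bright and an ancestral-looking colony. Growth away from mannose will be minimized to limit copy loss.

We will quantify manA by qPCR relative to a distant single-copy locus, after verifying efficiencies near 100%. Copy number will be calculated as follows.

ΔΔCt = (manA Ct − reference Ct) in the clone − (manA Ct − reference Ct) in its ancestor

Copy number = 2^(−ΔΔCt)

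Values above the range of ancestral replicates will count as amplified. The same clones will have their promoters sequenced and their fluorescence read in nonselective medium, to avoid distortion from unequal growth. Expression per copy will be the background-corrected yellow fold increase divided by copy number.

Clones with increased expression will be classified by these rules.

- Extra copies with expression per copy near one will indicate amplification alone.
- Extra copies with a clearly higher value will suggest an additional mutation, to be checked against the sequence.
- One copy with an altered promoter will indicate a candidate promoter mutant.
- One copy with an ancestral promoter will remain unassigned, pending a search for upstream and trans-acting changes.

Promoter calls will be confirmed by reconstruction in the ancestor, and amplification boundaries by junction sequencing.

For each strain, we will report amplifications missed by the marker as a share of all populations and of yellow-only populations, since a small overall error can dominate that class. We will assume no proportions in advance, because prior evidence is limited to one locus and outcomes vary with the starting promoter and expression demand.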